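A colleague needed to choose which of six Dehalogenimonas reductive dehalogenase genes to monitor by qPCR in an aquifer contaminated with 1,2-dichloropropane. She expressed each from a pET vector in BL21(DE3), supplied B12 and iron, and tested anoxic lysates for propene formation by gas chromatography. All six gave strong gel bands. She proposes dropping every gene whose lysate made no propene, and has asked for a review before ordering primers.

Discarding the negatives is customary, but T7 expression in BL21(DE3) can leave these cofactor-dependent enzymes too inactive to reveal real substrates. Hold the primer order. Move the genes under trc in DH5α, which can yield severalfold more activity. Add the B12 uptake genes btuCEDFB on high-copy pRSFDuet, which can roughly double activity even without T7 polymerase. Evidence for this host ranking is narrow, so first compare both strains with identical plasmids and a known enzyme, scoring product per amount of cells. Then rescreen all six and choose the markers.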